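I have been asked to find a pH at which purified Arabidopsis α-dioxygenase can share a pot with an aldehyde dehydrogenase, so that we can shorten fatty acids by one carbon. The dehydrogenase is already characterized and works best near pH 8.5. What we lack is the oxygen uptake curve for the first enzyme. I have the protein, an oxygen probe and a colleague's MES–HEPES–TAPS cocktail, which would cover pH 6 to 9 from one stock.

The cocktail is tempting, but all three components are sulfonates. Some of that family, reportedly including HEPES, inhibit α-dioxygenases, and I cannot assume MES or TAPS is safe. Phosphate can suppress these enzymes too. An inhibitor present in every tube could act more strongly at some pH values, and I might reject 8.5 when the enzyme is perfectly capable there.

I will make separate 0.2 M stocks, titrate them at reaction temperature and dilute them twofold. Acetate will serve for pH 6, Tris–HCl for 7 to 9, and glycine–NaOH for 9 to 10. With substrate and detergent fixed, I will measure initial rates, recheck each pH and draw one line per buffer. If the lines disagree at 9, that difference belongs to the buffers.

The evidence comes from only a handful of enzymes, so ours may tolerate more than I expect. To test any buffer wanted for the dehydrogenase, I will add increasing amounts to a Tris reference assay at constant pH and ionic strength. If rates decline beyond replicate scatter, it stays out of the pot.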